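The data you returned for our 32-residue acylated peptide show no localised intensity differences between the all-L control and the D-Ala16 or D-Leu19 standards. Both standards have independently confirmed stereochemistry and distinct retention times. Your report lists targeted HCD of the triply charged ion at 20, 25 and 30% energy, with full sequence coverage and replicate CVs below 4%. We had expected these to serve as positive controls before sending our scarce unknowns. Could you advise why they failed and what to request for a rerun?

The most likely explanation is that the triply charged precursor fragments in a way that is insensitive to these substitutions. Your stereochemical confirmation and the low CVs argue against faulty standards or poor precision, and full coverage only establishes the sequence. All three energies tested the same charge state, so please hold your unknowns for now.

Request a charge state comparison on the control and both standards, prioritising the 4+ and including the 5+ and 2+ where obtainable. In a long acylated peptide, the 4+ can reveal sites that the 3+ misses, though this needs confirming for your sequence. If the higher charges are weak, we can try a supercharging additive.

For each charge, ask for a sweep from about 12 to 30% in steps of two or three, since differences are often clearest while some precursor survives. Specify matched concentrations and triplicate runs, interleaved with the control. Also request differences and D/L ratios for individual fragment charge states, normalised to summed fragment intensity and including acylated fragments, alongside a control-versus-control comparison. That analysis is worth applying to the existing data first.

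The acceptance criterion should be a reproducible difference near residue 16 in one standard that moves to near 19 in the other, ideally confirmed blind. The likeliest marker is a gain in doubly charged y ions one or two bonds C-terminal to the site (y16 or y15 for D-Ala16, y13 or y12 for D-Leu19), locating it to about three residues. Sites towards either terminus may give no signal, so a flat result would not clear an unknown. If no condition passes, the best fallback is digestion and LC-MS comparison with your standards, or fragment ion mobility if acylation hinders digestion.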